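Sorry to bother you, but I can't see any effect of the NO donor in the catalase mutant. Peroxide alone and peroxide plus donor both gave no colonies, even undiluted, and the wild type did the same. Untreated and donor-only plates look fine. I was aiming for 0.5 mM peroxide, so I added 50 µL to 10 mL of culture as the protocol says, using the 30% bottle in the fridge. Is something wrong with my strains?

Your strains are probably fine. A 30% bottle is about 9.8 M, so 50 µL in 10 mL gave roughly 49 mM, about 100 times your target. That would explain losing the wild type too, and it would hide any donor effect. The protocol's volume assumes a 100 mM working stock.

Make that fresh by adding 10 µL of 30% peroxide to 970 µL of water, then use 50 µL per 10 mL of culture. On the repeat, plate tenfold dilutions at time zero and a couple of later times, since the mutant may die much faster. Adding catalase to the first dilution stops further killing. If the mutant still gives no colonies, try 0.1 and 0.25 mM to get partial survival, where a donor effect can show. If it survives equally with and without donor, try less donor (around 0.06 mM for DEA NONOate), since excess NO can protect against peroxide and mask sensitization in catalase mutants.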